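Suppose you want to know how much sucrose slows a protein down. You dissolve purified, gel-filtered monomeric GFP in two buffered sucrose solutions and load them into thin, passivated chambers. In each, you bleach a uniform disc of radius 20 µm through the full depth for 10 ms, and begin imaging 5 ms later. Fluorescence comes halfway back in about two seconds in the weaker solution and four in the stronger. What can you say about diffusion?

These curves arise because bright molecules wander into the disc while bleached ones wander out. If every molecule has the same mobility, one coefficient describes the whole exchange.

When would that fail? In a nucleus, a few percent of the protein might move slowly, bleach deeply and drag down a one-component estimate, even though the rest diffuses normally. Labs disagree on whether free GFP does this, so in cells you would model the bleach timing and check the residuals for a reproducible mismatch.

But look at our sample. It is a purified monomer in a uniform liquid, with nothing to hold a subset back. The bleach and delay together also take less than a hundredth of the half-time, so we can treat them as instantaneous.

Go ahead with the standard disc formula, D = 0.224w²/t½, where w is the radius and t½ is the recovery half-time. You get about 45 and 22 µm²/s. Inspect the fit and repeat the measurement as you normally would. The straightforward reading is right: the stronger solution halves the diffusion coefficient.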